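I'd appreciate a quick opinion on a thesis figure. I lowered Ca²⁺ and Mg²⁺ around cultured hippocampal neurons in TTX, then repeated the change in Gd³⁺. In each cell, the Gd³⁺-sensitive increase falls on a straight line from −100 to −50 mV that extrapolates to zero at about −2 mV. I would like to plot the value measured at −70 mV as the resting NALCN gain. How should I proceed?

Go ahead with the value you measured at −70 mV. A resting measurement misleads when low divalents also recruit a Gd³⁺-sensitive outward current, which bends the current-voltage relation and pulls its reversal far below 0 mV. Your relation is straight and points to about −2 mV, as expected for NALCN, so there is no reason to extrapolate from a more negative voltage. Plot each cell's low-minus-normal change after subtracting its change in Gd³⁺, and add the mean and confidence interval. Label it Gd³⁺-sensitive current, since firm attribution to NALCN takes knockdown or knockout.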